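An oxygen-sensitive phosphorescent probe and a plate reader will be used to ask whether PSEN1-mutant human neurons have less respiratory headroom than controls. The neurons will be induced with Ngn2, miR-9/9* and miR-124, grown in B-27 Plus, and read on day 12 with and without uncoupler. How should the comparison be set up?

The usual single-medium comparison can miss a deficit. Oxygen slopes give headroom as maximal/basal consumption, each minus the non-mitochondrial rate, but that ratio reflects culture history as well as genotype. Day-12 mutants can match controls in B-27 Plus yet trail them in a recipe built on B-27 minus antioxidants.

Since this holds unevenly across labs, test it locally. Split both genotypes between those media on day 5, then measure headroom and cell counts on days 12 and 20. Adopt the reduced-antioxidant medium if it repeatedly exposes or enlarges a gap while controls remain healthy.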